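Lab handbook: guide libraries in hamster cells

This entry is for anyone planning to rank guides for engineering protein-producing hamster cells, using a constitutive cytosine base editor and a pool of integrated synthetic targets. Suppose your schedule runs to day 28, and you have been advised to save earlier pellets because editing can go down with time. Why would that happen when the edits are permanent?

The edited fraction depends on which cells multiply. In human leukemia pools constitutively expressing these editors, editing falls and replicates agree less from about three weeks after infection. What drives this is unsettled: the editor may be toxic, or weakly expressing subclones may expand for unrelated reasons. In hamster cells, treat the decline as a risk and these dates as starting values.

1. Infect two cultures separately and maintain coverage. This limits drift, though selection continues.
2. Freeze pellets every three or four days, including days 10, 14 and 17, because choosing a stable window works under either explanation.
3. Sequence days 14 and 28 first, comparing mean editing and replicate correlation. Keep day 28 if both hold, but plan for a drop.
4. If either drops, sequence the other pellets to find the stable days, and remove guides below 100 reads in any retained sample, since sparse counts are noisy.
5. Sum each guide's stable-day reads within each culture, because serial pellets are not independent. Recheck agreement, merge the cultures, and rank guides without the declining harvests.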